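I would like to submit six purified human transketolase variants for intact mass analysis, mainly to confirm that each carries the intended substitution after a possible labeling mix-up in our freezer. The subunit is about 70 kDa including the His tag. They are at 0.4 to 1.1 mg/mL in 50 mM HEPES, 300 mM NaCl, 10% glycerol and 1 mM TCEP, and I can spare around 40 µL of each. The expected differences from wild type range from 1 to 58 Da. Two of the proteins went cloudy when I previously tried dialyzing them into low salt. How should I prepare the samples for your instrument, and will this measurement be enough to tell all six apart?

Intact mass probably won't distinguish all six. At 70 kDa, a well-calibrated electrospray instrument typically gives accuracy of about 1 to 3 Da. Differences of 10 Da or more should be clear, those of a few daltons are borderline, and 1 Da is unreliable. Compare the expected masses with each other as well as with wild type.

For preparation, assuming LC-MS with online desalting:

1. Keep the proteins in their current buffer. The reversed-phase trap removes salt, HEPES and glycerol, so you can avoid dialysis. Confirm online desalting when booking.
2. Spin for ten minutes at about 15,000 g in the cold, and submit 20 µL of each on ice. That is ample, as an injection needs about 1 µg or less.
3. Flag the two that precipitated, so any dilution into 0.1% formic acid happens just before injection.
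4. Include wild type, the buffer composition and full tagged sequences. Wild type helps identify shared changes, such as methionine loss or His-tag gluconoylation.

Reserve the other 20 µL for peptide mapping by LC-MS/MS, which locates the substitution and can resolve 1 Da changes. Check that trypsin gives a usable peptide at each site, and digest wild type alongside, because deamidation also adds 1 Da. If you can only submit once, request both analyses together.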